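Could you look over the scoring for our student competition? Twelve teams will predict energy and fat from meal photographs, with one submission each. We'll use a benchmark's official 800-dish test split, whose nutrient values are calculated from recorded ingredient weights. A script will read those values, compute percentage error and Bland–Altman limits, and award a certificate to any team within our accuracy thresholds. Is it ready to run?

Your answer key is derived from other people's bookkeeping, and the script takes it on trust. Whenever a key is added up from recorded components, a rare large mistake in one of them counts against everyone who gets that item right. It can outweigh hundreds of honest misses.

For you, that would be something like 10 g of oil entered as 1,000 g. The dish gains nearly 9,000 kcal and a kilogram of fat that no photograph shows. Every team looks erratic and biased low, and deserving students lose their certificates. Gross errors in under 1% of dishes can inflate average error substantially and widen the limits as much as tenfold, though your split may have none.

Audit the key before opening any submissions. Scan each target's quartiles and extremes for impossible meals, remembering that skew alone is normal. Compare ingredient weights with customary portions and with the stated totals, since a believable dish mass can conceal a corrupt ingredient. Look at the photographs of whatever you flag. Fix a weight only with independent evidence, such as a clear decimal slip, and then recalculate all that dish's nutrients. Leave unfixable records out of the corrected key, and keep a log.

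If the key changes, publish two scores per team, with the counts of edited and excluded dishes. The original labels let students compare themselves with the literature, and the corrected ones should decide the certificates.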